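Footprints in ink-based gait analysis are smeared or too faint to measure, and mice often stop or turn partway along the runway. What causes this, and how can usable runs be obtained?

Smearing usually comes from too much paint or a hesitating mouse, and faint prints from paint that is too sparse or drying out. Stopping and turning mostly mean the mouse is exploring and has no reason to reach the end, so fix that first.

Use a runway about 50 cm long and 5 to 7 cm wide, with opaque walls, a lit start and a dark goal box containing home bedding. Allow 30 to 60 minutes in the room, then give three paint-free practice runs on each of two days, with 30 seconds undisturbed in the box after each.

Brush a thin coat of non-toxic tempera onto the soles, using different colours for fore and hind paws, and release immediately onto matte paper taped flat. If prints start as blobs and then improve, use less paint. If they fade early, use slightly more, thinned to the consistency of cream. Feathered edges mean it is too watery.

Aim for three runs with at least three consecutive steady strides each, ignoring both ends. Time them, because stride length depends on speed, and rest reluctant mice rather than prodding them. Consistent smears in one group may be real foot dragging, so score those. If ink still fails, film from below a clear runway in slow motion with a ruler in view.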